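# Iodine-stained fish lenses can cause micro-CT artefacts

When staining a fixed fish head with Lugol's iodine for brain micro-CT, you might leave the eyes intact and expect any artefacts to come from bone or teeth. However, the lenses stain strongly and can produce artefacts themselves. The evidence for this is anecdotal and comes from goldfish and bamboo sharks.

The likely cause is that the lenses absorb enough iodine to harden the X-ray beam. The artefacts could also depend on scan settings, such as low voltage, or be too local to affect the brain.

If you do not need intact eyes, start by removing both lenses before staining. Make a small incision at each corneal margin, cut the suspensory ligament and lens muscle, and lift out the lens, leaving the eye cup in place. This cheap preparation gives usable brain scans, though whether it beats higher voltage, filtration or software correction isn't established. To tell whether it is working, check that slices near the orbits are free of streaks and distorted grey values.

Start with 1% iodine and 2% potassium iodide (both w/v) in water, stirred at room temperature. For the severed head of a goldfish about 9 cm long, use 50 mL, replaced daily, for 4 days. For the severed head of a bamboo shark about 30–35 cm long, use 300 mL, replaced every two days, for 10 days. These schedules allow brain segmentation, though they aren't known to be the best.

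Scan at stain changes and look for sharp brain edges and a reasonably even interior. Uptake is uneven, and the thickest part of the shark telencephalon and the goldfish cerebellum lag behind, so judge by the region you need. The olfactory bulbs need only 2 days in goldfish and 6 in bamboo sharks, and the front of the brain can overstain on the full schedule. The brain also shrinks during staining. Expect it to lose about a sixth of its width on average, but a tenth to a quarter depending on the region, so correct size measurements region by region.

If the eyes matter or the specimen is irreplaceable, test a spare head before cutting. Stain and scan it with the eyes intact, then remove the lenses and rescan immediately with identical settings. If your region of interest is unchanged, keep the eyes intact as usual. If streaks or distortions there disappear, remove the lenses from the specimens you can dissect.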